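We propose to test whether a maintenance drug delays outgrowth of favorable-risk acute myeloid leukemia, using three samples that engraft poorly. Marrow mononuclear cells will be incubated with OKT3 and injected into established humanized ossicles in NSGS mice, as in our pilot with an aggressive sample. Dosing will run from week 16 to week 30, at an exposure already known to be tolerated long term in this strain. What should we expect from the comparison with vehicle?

Most reviewers would ask about cumulative drug toxicity, but tolerability is already established.

My concern is a safeguard that labels unwanted cells and leaves the animal to eliminate them. Such a measure may weaken when cells bypass the bloodstream, probably because a niche clears them less efficiently, though that has not been tested. A fast-growing neighbor may also conceal any survivors, perhaps by crowding them out or suppressing them.

In this proposal the survivors would be patient T cells. The aggressive pilot may well have kept them down, which these three samples cannot be relied on to do. Some mice in both arms could therefore develop graft-versus-host disease before or during dosing. Vehicle mice culled with little leukemia would leave no outgrowth to delay, and a useful drug could look inactive.

Brief OKT3 treatment can fail after injection into an ossicle even though it controls T cells given by vein. Results from other groups are mixed, so check it with these particular samples. I recommend switching to intravenous injection, which populates ossicles about as well and needs no irradiation. Use 1 µg OKT3 per million cells for 15–30 minutes, without washing, and give 0.4–1.0 million cells per mouse. Measure human CD3 separately from CD33 monthly, and increase welfare checks if T cells reach 1%. Base the drug comparison on individual ossicles, where weak grafts mainly reside.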